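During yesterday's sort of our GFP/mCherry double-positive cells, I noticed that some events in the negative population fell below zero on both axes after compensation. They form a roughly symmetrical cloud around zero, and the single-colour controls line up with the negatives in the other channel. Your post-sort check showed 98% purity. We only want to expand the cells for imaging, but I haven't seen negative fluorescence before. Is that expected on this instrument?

Yes, that's expected, and it happens on any digital cytometer. The instrument subtracts background, and compensation then subtracts estimated spillover. Both involve measurement noise, so cells with almost no fluorescence land slightly above or below zero. A symmetrical cloud, with single-colour controls lining up with the negatives, is what correct compensation looks like. Overcompensation would pull those controls below the negatives in the other channel.

With 98% purity, you can go ahead and expand the cells. Freeze a few vials at an early passage and check both colours before imaging, since expression can drift. If you plot the data, use biexponential axes so the negative events display properly.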